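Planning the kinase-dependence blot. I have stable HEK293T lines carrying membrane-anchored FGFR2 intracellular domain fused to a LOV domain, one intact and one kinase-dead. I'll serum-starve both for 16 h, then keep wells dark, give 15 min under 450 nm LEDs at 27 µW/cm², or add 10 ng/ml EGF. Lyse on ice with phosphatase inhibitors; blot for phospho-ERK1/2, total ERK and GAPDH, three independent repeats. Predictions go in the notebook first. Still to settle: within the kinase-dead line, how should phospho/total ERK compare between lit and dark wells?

Let's start with what the band reports: the balance between MEK phosphorylating ERK and phosphatases reversing it, whatever the upstream cause. In the kinase-dead line, light still dimerizes the LOV domains, but the paired kinases cannot phosphorylate each other or FRS2. Any rise would need another route.

Could the light itself supply one? Blue light can excite flavins and generate oxidants, and both oxidants and heat can activate ERK. But 27 µW/cm² for 900 seconds gives us only about 24 mJ/cm², whereas photochemical stress generally takes joules per square centimetre. Even if a 2 mm layer of medium absorbed everything and lost no heat, it would warm by roughly 0.03°C. We are far short on both counts, provided the LED housing isn't warming the plate.

Could the dead dimers recruit endogenous FGFRs instead? Inactive kinases sometimes activate partners, but our construct has no ectodomain, and native receptors have no LOV domain to draw them in. We would need substantial light-dependent recruitment with no obvious means of producing it, so that is unlikely. We should also ask whether a flat result could just mean unresponsive cells, and the EGF wells and lit intact line cover the pathway and the illumination.

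So we write down that phospho/total ERK in the kinase-dead line will be essentially the same in lit and dark wells, a ratio near 1, with both at the low starved baseline. EGF should give a strong rise in both lines, and light should do so only in the intact one. With comparable construct expression, that pattern shows the light response requires FGFR2 kinase activity.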